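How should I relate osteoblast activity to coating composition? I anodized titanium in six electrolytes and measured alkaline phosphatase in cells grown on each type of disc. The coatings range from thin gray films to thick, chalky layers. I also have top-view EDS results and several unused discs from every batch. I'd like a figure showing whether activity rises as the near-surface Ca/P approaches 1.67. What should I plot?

Most people would first plot activity against the distance of each top-view ratio from 1.67, but that could put your batches in the wrong order. Rough anodized coatings can read up to about 0.5 higher from above than in section, so a calcium-poor film may look ideal. The offset varies by coating, and a fitted intercept won't absorb it.

A top view blends the layers of thin films. Roughness or calcium-rich deposits may distort readings from thick ones, though that is untested. Rebuild your horizontal axis from flat sections, where you control the depth analyzed.

1. Get thin-film X-ray diffraction patterns from intact spares of all six batches, and save your top-view spectra.
2. Cut the spares at right angles to the coating. Embed them in conductive resin, grind, and polish with diamond and then colloidal silica.
3. Measure the layers in the microscope and make sure the outer edge hasn't chipped away.
4. Using 12 kV and 5,000–10,000×, scan outward from the metal along at least three separate lines per batch, ideally on different discs. Aim for three points per micrometer, or ten for thin films. Adjacent points overlap, so they aren't replicates.
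5. Find where titanium declines and calcium and phosphorus flatten out. This outer layer ends where both fall away into resin.
6. Keep its outermost 2 µm, without voids or resin, and less if you would reach the inner oxide. On films around 1 µm, keep 0.5 µm and accept some signal mixing.
7. Calculate each scan's Ca/P as mean Ca atomic percent over mean P atomic percent.

Now plot activity against the absolute difference between each batch mean and 1.67, showing the spread. Include top-view values in a table, as wet polishing can leach calcium salts. Sections have only modest validation, so compare their order with diffraction and check for carbonate by infrared before calling any batch hydroxyapatite-like.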